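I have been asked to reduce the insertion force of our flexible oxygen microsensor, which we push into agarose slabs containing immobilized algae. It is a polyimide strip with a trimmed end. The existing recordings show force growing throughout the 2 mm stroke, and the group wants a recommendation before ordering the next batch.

The natural first move is to order a sharper tip. That should help if our end is making conical cracks and squashing the gel beneath it, since this can give slopes tens of times those of a straight cut. But if the gel is gripping the sides, I could pay for sharpening and still see force grow severalfold with depth.

I therefore need to see the crack. I will film insertions into spare slabs using 2 mg/mL DiI in ethanol, allowing a few seconds for staining. Branching cones, with the tip lagging well behind the drive, would favor a thinner, sharper end.

I also need to log the return stroke and compare bare strips with lubricated ones. Strong resistance on withdrawal would implicate friction or adhesion, and where friction dominates, lubrication can remove most of the peak force. I must film both conditions, because lubricant might alter the cracking too.

Findings elsewhere are inconsistent, and our slabs contain cells, so I will verify any improvement at full depth in our material before we order.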